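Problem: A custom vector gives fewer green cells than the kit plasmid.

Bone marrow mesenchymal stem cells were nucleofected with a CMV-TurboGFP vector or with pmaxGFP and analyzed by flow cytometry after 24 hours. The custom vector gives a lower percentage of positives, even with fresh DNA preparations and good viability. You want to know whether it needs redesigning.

Clone your exact TurboGFP insert, including its translation start context, into the kit backbone before redesigning anything. Although related to the kit's GFP, TurboGFP gives dimmer cells, so more expressers score as negative. Nucleofect equimolar amounts of your vector (A), the new construct (B) and pmaxGFP (C) on several days. Compare percentages and intensities within each day: A/B measures the vector, and B/C measures the reporter. If A matches B, keep your vector. Evidence on the reporter effect's size is sparse, so rely on your own B/C.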